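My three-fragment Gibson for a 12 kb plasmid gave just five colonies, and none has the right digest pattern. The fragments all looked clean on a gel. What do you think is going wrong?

My best bet is that correct assembly is inefficient, leaving you with only background. Your digests should help identify it: a parental pattern means template or uncut vector carried through, while assorted small plasmids suggest misjoining or deletions.

Check that the overlaps are unique and free of strong hairpins, and extend them to 30 to 40 bp if shorter. Treat plasmid-templated PCRs with DpnI and column purify, since gel extraction and UV can spoil fragments that look clean. Assemble about 0.05 pmol of each in 20 µl for an hour at 50 °C.

Transformation also drops off at 12 kb, so put 2 µl into commercial high-efficiency 10-beta cells, or desalt and electroporate. Alongside, run a backbone-only reaction to measure background, the kit's positive control to test the mix, and a similarly sized intact plasmid to test the cells.

The quickest diagnostic is PCR across each junction on the diluted assembly, with unassembled fragments for comparison. A missing junction tells you which overlap to redesign. If all three form but clones carry deletions, suspect toxicity, and try 30 °C or a lower-copy backbone. Pick the small, late colonies too.

If it still fails, fuse two fragments by overlap PCR and do a two-piece assembly.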